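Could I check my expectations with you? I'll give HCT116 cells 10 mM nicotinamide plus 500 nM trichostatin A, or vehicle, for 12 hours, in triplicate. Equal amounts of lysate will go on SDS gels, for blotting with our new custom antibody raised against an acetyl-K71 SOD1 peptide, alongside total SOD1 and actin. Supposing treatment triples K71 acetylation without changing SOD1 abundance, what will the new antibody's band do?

Let's draw SOD1 as two pools, a small one acetylated at K71 and a large unmodified one. Treatment triples the first while the total stays fixed. An antibody that reads only the acetylated pool, within the blot's linear range, gives us three times the signal.

Now we ask how much it sees the unmodified pool. Suppose, for illustration, that 1% of SOD1 starts out acetylated. With only a hundredfold preference, the two pools contribute equally in the vehicle lane, and our threefold change reads as about twofold. With a thousandfold preference, we get about 2.8-fold. Flattening the response altogether would take poor selectivity or very low occupancy. Antibodies of this kind are normally depleted against the unmodified peptide, so some compression is more likely than no change, and a dot blot of both peptides will check that.

Next we look at what else runs there. SOD1 appears at roughly 16 to 20 kDa, close to histone H3, and trichostatin A strongly increases histone acetylation. General recognition of acetyl-lysine could therefore exaggerate the rise. That requires both histones in our lysate and an antibody that largely ignores the flanking sequence. It's worth excluding for a new reagent, especially with SDS or sonicated lysates, but nothing here says it's happening, and it wouldn't reverse the direction.

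So we expect the band to get stronger with treatment, by about threefold or somewhat less after normalising to total SOD1, while total SOD1 and actin stay level. We should load a dilution series of the treated lysate to make sure the signal is linear. Before calling it K71-specific, we confirm once that the band falls with SOD1 knockdown and that the antibody fails to detect a K71R mutant from treated cells.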